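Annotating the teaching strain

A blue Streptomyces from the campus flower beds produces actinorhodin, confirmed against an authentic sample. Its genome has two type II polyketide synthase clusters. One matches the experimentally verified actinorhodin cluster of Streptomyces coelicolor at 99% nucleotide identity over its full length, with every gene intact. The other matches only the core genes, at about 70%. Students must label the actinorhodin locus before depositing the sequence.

1. Check what the match covers. Rankings can mislead when several clusters moderately resemble core genes or a tentative fragment, since those scores largely reflect ancestry. Here the match is nearly identical across a complete, verified cluster, tailoring genes included.

2. Label that best match as the actinorhodin cluster. The evidence is strong, so no separate hunt for tailoring enzymes is needed.

3. Record the assignment as based on homology, with identity and coverage. Labs report mixed success with rankings generally, so check those two figures in the alignment yourself.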